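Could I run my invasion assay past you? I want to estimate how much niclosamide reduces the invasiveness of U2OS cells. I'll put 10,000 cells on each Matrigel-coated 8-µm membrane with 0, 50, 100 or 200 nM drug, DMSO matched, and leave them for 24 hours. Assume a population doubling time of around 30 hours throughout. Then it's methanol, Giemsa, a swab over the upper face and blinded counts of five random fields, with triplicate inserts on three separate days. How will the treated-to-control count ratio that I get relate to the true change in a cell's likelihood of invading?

The final count depends on how many cells are seeded, how they survive and multiply, what fraction cross, and how many of those are retained and seen. Any factor shared by treated and control inserts cancels in the ratio.

Each insert starts with 10,000 cells. Niclosamide uncouples mitochondria, so it could reduce cell number and mimic reduced invasion. A 30-hour doubling time gives about 1.74-fold growth in 24 hours, so complete arrest could lower the ratio to roughly 0.57 without any change in invasiveness. However, the stated doubling time applies throughout, and population doubling already includes death, so this factor cancels. That assumption is reasonable for a short exposure at 50–200 nM, since marked toxicity is more typical near micromolar levels. Even a 10% slower growth rate would lower counts by only about 5%.

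Cells next either remain above the membrane, lodge in pores or reach the underside. Division after crossing raises counts equally in all groups. Some could drop into the lower well, but U2OS cells adhere firmly, and there is little reason to expect substantial drug-dependent loss. Methanol fixes the remaining cells, the swab removes those on top, and random fields sample the same fraction of every underside.

The treated-to-control ratio should therefore approximate the true relative likelihood of invading within 24 hours. A ratio of 0.6 means roughly a 40% reduction. That covers the whole process of attaching, penetrating Matrigel and moving through the pores, without identifying which step the drug affects.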